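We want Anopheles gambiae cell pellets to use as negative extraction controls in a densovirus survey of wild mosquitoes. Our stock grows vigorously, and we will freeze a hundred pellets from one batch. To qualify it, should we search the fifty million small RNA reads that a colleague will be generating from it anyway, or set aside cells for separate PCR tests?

Best answer: Count what has to happen for each method to give a signal. One needs a living system to respond as well as to contain the target, and unresponsive positives then read as negatives. Think of testing tadpole eyesight by whether they chase a turning pattern: well-fed ones may see perfectly and not move, probably because they are sated. Your colleague's reads depend on the cells' silencing pathways taking up viral RNA. You could freeze a hundred infected "negatives", then discard sound survey batches as contaminated.

Set aside the cells. A persistently infected stock can grow normally and lack densoviral small RNAs, even though another stock of that line has lots. Fifty million reads without a match would still leave yours undetermined. Run PCR on extracted DNA and RT-PCR on total RNA, each with two viral amplicons, a host gene and positive and water controls. Use the batch only if the controls behave and neither viral region amplifies.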